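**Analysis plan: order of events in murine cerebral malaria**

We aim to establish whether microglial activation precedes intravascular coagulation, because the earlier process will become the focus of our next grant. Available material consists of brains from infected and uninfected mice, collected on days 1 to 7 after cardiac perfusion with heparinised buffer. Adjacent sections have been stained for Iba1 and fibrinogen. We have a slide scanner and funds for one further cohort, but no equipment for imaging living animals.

**Primary readout.** Coagulation onset will be estimated from new, unperfused brains. Microglia stay in place during perfusion, whereas early coagula are loose and probably wash away. The existing sections could therefore delay only the clotting date, by enough days to reverse the apparent order.

**Preparation.** At each time point, mice given no heparin will be decapitated under deep anaesthesia. Brains will be promptly halved, immersed in cold 4% paraformaldehyde for about 24 hours and cryoprotected.

**Scoring.** Because retained plasma stains for fibrinogen, we will count only discrete aggregates confirmed by fibrin-specific or platelet staining. Thresholds will come from unperfused, uninfected brains with matched fixation delays, to account for post-mortem clotting.

**Inference.** The animal is the replicate, and each preparation has its own controls. Microglial onset will be compared with first detectable coagula, and perfusion-resistant deposition will be dated separately. A positive first sample will prompt earlier collection.

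**Validation.** This use of immersion fixation is unvalidated and will be piloted. An early excess confined to unperfused brains would support washout.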